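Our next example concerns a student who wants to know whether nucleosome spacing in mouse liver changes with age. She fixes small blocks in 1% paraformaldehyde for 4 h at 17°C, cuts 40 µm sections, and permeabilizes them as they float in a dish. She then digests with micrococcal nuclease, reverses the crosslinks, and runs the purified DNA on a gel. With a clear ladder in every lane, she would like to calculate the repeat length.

A ladder like this forms because the nuclease cuts exposed linker DNA, releasing pieces that carry one, two, three or more nucleosomes. The enzyme must reach the chromatin to do that, so it is fair to ask about thickness.

When does thickness cause trouble? In Hi-C on floating sections of fixed liver, the restriction enzyme MboI digests poorly above roughly 10 µm. For that experiment you would cut at 8–10 µm, however good your nucleosome ladder looked.

But look at which enzyme her measurement depends on. She uses only micrococcal nuclease, and it digests 40 µm sections well after this light fixation. Days in 4% paraformaldehyde would block it, but she has done nothing of the kind. She has no reason to recut.

So she proceeds in the usual way. She sizes each band against the marker, plots fragment length against nucleosome number, and takes the slope as the repeat length. She then compares young and old animals at similar extents of digestion, because continued digestion trims the fragments. Her sections suit her question.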